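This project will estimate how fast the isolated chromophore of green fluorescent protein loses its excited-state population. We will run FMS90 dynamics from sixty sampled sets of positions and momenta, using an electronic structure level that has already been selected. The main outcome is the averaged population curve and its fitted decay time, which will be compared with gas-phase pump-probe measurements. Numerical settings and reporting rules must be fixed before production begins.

The primary analysis will use omax = 0.5. We will not seek convergence by pushing this value upward, because it sets two opposing conditions. At the spawning point, the code requires |S(parent, child)| > omax. After propagating the child back to the start of spawning mode, it requires |S(child, existing)| < omax. Useful children can fail the first condition near 0.9 and the second near 0.1. Either loss can lengthen the apparent lifetime while leaving norm and energy well conserved.

The work will proceed in this order.

1. We will run a few pilots with low csthresh, plot their nonadiabatic coupling magnitudes, and select a threshold that catches the beginning of every peak. This choice can affect populations more than omax does. It converges downward, so we will confirm it with a smaller value.
2. We will fix poptospawn at 0.01, since values beyond about 0.1 can prevent weakly populated functions from decaying. Gaussian widths will take their standard optimized values. The time step and the regularization and screening thresholds will keep their defaults.
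3. We will rerun a fixed subset at omax = 0.4 and 0.6, matching initial conditions so that sampling noise cannot imitate a parameter effect.
4. Should the populations disagree, we will tabulate accepted spawns and assign each overlap rejection to its condition. If the source can be edited, we will then vary the two conditions independently.
5. We will publish the decay time at 0.5 alongside this sensitivity check. Slower decay from any extreme setting will be labeled a probable artifact and excluded from the uncertainty estimate.

The chosen interval is empirical and has been examined in few systems, which is why step 3 is required. Passing it demonstrates stability only. If resources permit, we will assess accuracy against exact quantum dynamics on a reduced model.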